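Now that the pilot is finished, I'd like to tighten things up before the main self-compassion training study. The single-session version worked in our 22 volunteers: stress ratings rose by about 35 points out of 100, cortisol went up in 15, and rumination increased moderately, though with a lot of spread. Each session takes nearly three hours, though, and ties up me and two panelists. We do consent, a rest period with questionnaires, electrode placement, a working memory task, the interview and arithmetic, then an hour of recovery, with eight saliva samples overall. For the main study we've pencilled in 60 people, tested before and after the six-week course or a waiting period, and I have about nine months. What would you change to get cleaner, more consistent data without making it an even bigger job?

I'd run the stressor only once, after the course or waiting period, and shorten the session. On a repeat six weeks later, the rise in rumination can nearly vanish even while stress ratings and heart rate climb, leaving little for training to reduce. You lose some precision and pre-course stress responses, but halve your 120 sessions and 360 hours.

1. Drop the working memory task unless it tests a main hypothesis, and replace electrodes with a chest strap if you only need heart rate and its variability.
2. Move consent and trait questionnaires online, but keep 30 minutes of settling.
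3. Take five saliva samples: baseline, then 0, 10, 25 and 45 minutes after stress. Check against your pilot curves, and keep the full hour if cortisol recovery is primary.
4. Test in the afternoon, recording contraception and cycle phase.
5. Keep panelists blind to group, and book them only for the task.
6. Keep recovery free of phones and conversation, and measure rumination at 10 and 30 minutes. Also rate it after a matched baseline rest and immediately before the stressor, since it can fall in between and hide a rise.

Randomize in three or four waves, and analyze one primary outcome adjusted for pre-course trait rumination. Thirty per group gives 80% power for about d = 0.74 before adjustment, so allow for dropout.

If you need two visits, match the time of day, use a new interview topic, subtraction and ideally panel, and debrief fully only after visit two. Those changes may not preserve the response, so pilot both exposures, measuring rumination itself, and include zero and negative mean changes in your power simulations.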